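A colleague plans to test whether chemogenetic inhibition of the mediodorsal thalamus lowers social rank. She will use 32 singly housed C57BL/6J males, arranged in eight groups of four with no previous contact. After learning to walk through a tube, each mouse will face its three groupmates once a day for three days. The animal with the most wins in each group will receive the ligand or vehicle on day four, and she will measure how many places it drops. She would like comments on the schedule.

Before treating any mouse, require its group's ranks to stay unchanged for at least four round robins. Singly housed C57BL/6J strangers that meet only in the tube still have unstable ranks after about a week. Even random outcomes would produce a leader in three days, and that mouse could easily drop on day four with no treatment at all.

Ranks are steadier after home-cage resident-intruder encounters. The evidence is limited and not all labs get the same result, so she should verify it in this cohort with the following schedule.

1. Draw each group from different litters, matched within two weeks of age and about two grams. Keep the mice singly housed for about five days beforehand and throughout.
2. Let every pair meet once in each partner's home cage, under dim red light, for 30 minutes to 1 hour. Each group needs twelve encounters over about six days.
3. Run tube tournaments daily for at least seven days. Each day should contain two round robins, with the animals' order reversed in the second.
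4. Follow ranks with Elo ratings, which move points from loser to winner, with larger transfers after upsets. Score how well ranks carry over between round robins and how consistently each pair has the same winner.
5. Simulate the same schedule with coin flips, and compare both scores across all eight groups with the simulated values. This tests whether the protocol beats chance, while the four-round-robin criterion decides whether an individual group is usable.
6. Monitor body weight throughout, because mice lose weight on this protocol.

If she also needs to know whether the encounters made the difference, she should keep some groups tube-only over the same period.

Groups that pass can proceed to ligand or vehicle. For any that fail, she should withhold ranks, try the resident-intruder round robin again and retest before dosing.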